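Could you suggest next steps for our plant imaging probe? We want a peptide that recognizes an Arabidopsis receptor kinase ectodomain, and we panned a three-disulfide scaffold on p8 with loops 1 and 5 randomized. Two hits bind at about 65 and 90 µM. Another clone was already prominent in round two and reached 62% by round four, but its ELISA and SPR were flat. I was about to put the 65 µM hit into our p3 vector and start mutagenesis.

Even your confirmed hits barely register, so a slightly weaker binder could look blank while winning the panning through avidity. Keep that dominant clone as a second parent, since it may have more room to improve, and postpone p3.

Titrate its phage until you have a workable signal, then see whether your 65 µM peptide inhibits it. That would suggest overlapping sites, though it could also bind elsewhere.

Make individual NNK replacements at all non-cysteine positions and pan the mixture for two rounds. With F0 and F1 as residue frequencies before and afterward, enrichment scores (F1−F0)/(1−F0) and depletion scores (F1−F0)/F0. Watch for preferences outside loops 1 and 5. Support for this approach is slim, so also pan without receptor and stop if recovery and preferences look the same.

Then fully randomize each untouched loop separately on p8, leaving loops 1 and 5 alone. Try about ten improved clones on p3. For those above twice ELISA background, diversify helpful secondary loops fully and the original pair softly. Finally, check several folded synthetic descendants by SPR.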